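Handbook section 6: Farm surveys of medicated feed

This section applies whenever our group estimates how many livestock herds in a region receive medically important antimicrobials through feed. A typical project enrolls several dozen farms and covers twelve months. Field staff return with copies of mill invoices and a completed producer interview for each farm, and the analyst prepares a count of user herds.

Most analysts begin by confirming invoices against interviews, yet even perfect agreement establishes only a minimum.

1. Collect prescriptions and sales from all attending veterinarians, because premixes they sell skip the mill and producers may not consider them medicated feed.
2. Look for a mill delivery or veterinary sale for each prescription, since one absent from mill records may still have been filled.
3. Count herds with a purchase or reported use anywhere, because every source has gaps.
4. Write "at least" if veterinary records are unavailable, so readers know one supply route went unchecked.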